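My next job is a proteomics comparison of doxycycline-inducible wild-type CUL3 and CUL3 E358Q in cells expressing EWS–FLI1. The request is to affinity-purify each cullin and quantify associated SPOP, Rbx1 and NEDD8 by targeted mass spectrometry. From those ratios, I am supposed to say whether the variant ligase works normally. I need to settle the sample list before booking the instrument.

Precise ratios won't rescue the wrong measurement. E358Q keeps both partners and its neddylation in cultured cells, yet fails to lower EWS–FLI1. I could deliver three perfect matches for a defective ligase.

So whole-cell lysates get first claim on instrument time. I need an empty-vector control and several induction levels below saturation, paired by measured CUL3, all free of proteasome inhibitor. I'll quantify EWS–FLI1 with peptides that distinguish it from normal EWSR1. If wild type doesn't convincingly reduce it, I must fix the induction conditions first.

I also want SPOP purifications, starting from equal amounts of EWS–FLI1 so that undegraded protein can't prop up the recovery. SPOP binds less of it with E358Q. That might be why degradation fails, but inefficient ubiquitin transfer could be the real bottleneck. Lysate abundance picks up either, so it carries my verdict, without telling me the mechanism.

I'll book both sample sets. If the variant repeatedly leaves more EWS–FLI1 at matched expression, I won't sign it off as normal, and I'll schedule a half-life time course.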